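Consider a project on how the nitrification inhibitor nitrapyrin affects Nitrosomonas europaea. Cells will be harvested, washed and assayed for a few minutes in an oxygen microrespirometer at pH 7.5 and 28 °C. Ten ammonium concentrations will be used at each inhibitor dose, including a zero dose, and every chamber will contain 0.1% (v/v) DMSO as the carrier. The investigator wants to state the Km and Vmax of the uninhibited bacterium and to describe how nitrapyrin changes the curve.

These two aims need different controls. The zero-dose chambers are the correct reference for nitrapyrin, but their DMSO lowers the bacterium's apparent Km and Vmax by about a third. The cause is unknown. The data still follow the Michaelis–Menten equation, and Vmax/Km barely moves, so routine checks miss the bias. Since the outcome is not the same in every laboratory, it must be checked locally, and no standard correction should be applied.

Begin by deciding how large a proportional error is acceptable in each constant, given how the values will be used.

Next, grow independent cultures and divide each washed suspension in two. Give one portion the working dose of DMSO and the other none, keeping pH and temperature constant. Measure a complete ammonium series on both, continuing until the rate stops rising. The plateau matters most, because the curves nearly coincide at low substrate.

Fit v = Vmax × S/(Km + S) to each series, where v is the rate per unit of biomass and S is the ammonium concentration. For each culture, calculate the natural logarithm of Km with DMSO divided by Km without it. The confidence interval is the mean of these logarithms plus or minus t × s/√n, where s is their standard deviation, n is the number of cultures, and t is Student's critical value for n − 1 degrees of freedom. Exponentiate the limits to recover ratios, and repeat for Vmax.

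A parameter passes only when its whole interval lies in the acceptable range. An interval too wide to settle the matter calls for more cultures, even if the difference is nonsignificant.

Compare nitrapyrin with the zero-dose chambers whatever the outcome. Against solvent-free cells, the carrier's effect would be credited to the compound and would resemble uncompetitive inhibition. For the uninhibited constants, use the zero-dose curves only if both parameters pass, and otherwise use the solvent-free curves.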